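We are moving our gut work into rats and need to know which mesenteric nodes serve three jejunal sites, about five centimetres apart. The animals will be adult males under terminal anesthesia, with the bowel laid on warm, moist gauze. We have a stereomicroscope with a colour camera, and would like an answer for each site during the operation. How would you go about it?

You want to connect closely spaced sources to their destinations, which asks two things of whatever you send between them. It must move readily into the outflow, and it must not creep sideways into the next source. A material that fails the first test hides real connections, and one that fails the second adds false ones. Its appearance tells you about neither.

Here the sources are your three sites, so a poor tracer could make them seem to have no nodes, or all to share the same ones.

Both failures occur in the mouse intestinal subserosa. India ink and graphite stay put without visibly draining, while Evans blue and Chicago blue at 2% drain but spread too far. Chinese calligraphy ink stays local and reaches the node within seconds. Why black inks differ is untested, though particle size or clumping may contribute. The evidence is qualitative and covers one brand of each, so for rats it only suggests where to begin.

Pilot AMI calligraphy ink, as supplied, in the ileum. With the nodes in view and the camera running, slide a 29G needle in horizontally, bevel up, and inject 10 µl to raise a small subserosal pocket. A suitable ink should remain compact and darken a lymphatic and node within about a minute. If it does, map one jejunal site per rat. If good pockets yield nothing, try another ink before doubting your hands or the anatomy.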